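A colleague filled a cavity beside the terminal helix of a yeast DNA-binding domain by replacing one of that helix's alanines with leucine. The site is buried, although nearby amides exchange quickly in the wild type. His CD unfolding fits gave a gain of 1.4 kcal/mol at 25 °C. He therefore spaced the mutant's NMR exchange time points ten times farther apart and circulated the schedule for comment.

This schedule could miss most of the decay. Despite its burial, the site appears to lie in a labile helix outside the slow-exchanging core. Stabilizing such a helix can displace the CD curve and exaggerate the global gain, so core rates may barely move. He should use one schedule for both proteins, dense from a quarter of the wild-type half-life to three half-lives, and seek roughly 5% precision. Very early spectra could reveal stronger protection around the leucine. A few late points should stay, because such overestimates are not well documented enough to assume.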